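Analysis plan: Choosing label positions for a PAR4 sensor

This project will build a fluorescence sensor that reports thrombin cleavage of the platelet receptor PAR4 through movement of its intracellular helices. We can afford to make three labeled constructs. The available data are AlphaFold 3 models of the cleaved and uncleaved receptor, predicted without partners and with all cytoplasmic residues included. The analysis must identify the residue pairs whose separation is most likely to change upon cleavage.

The usual choice would be to mask uncertain residues and rank distance changes. However, AlphaFold 3 can bury the disordered C-terminal tail in the G protein cavity, biasing helix positions in a way that masking cannot undo. We will therefore select labels from new predictions lacking the tail.

1. Because the effect's size is unknown, we will count insertions and compare opening with and without them.
2. Both inputs will end just after helix 8. We will verify its folding and test a nearby boundary.
3. Each form will have its mature or cleaved N-terminus, with pocket entry recorded.
4. Each form and length will receive 20 seeds of five models.
5. Two-dimensional histograms will show intracellular Cα distances (generic positions 3.50 to 6.36 and 5.58 to 8.47) and two ligand-pocket distances against active and inactive references.
6. We will set aside changes that vanish upon truncation and rank accessible pairs by their shift between truncated forms.

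Training bias may persist, and model frequencies are not equilibrium populations, so each sensor will require experimental validation.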